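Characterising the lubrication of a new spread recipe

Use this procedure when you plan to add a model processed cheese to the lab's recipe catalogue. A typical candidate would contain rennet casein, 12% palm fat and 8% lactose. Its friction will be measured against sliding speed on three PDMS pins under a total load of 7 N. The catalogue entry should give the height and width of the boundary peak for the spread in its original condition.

1. Place a fresh 1 g aliquot on clean surfaces and record from the very first sweep. In lactose-containing spreads, the peak is already lower and narrower on the second, so a warm-up sweep would cost you the measurement you need.
2. Record two more sweeps without reloading. These describe the sheared spread.
3. Clean the surfaces and repeat with fresh spread on the same pins. If the high opening peak is missing, condition the pins and start again, because they may have been running in.
4. Collect at least three aliquots, and average across them separately for each sweep number. A single average over all sweeps would blend two states of the material. It would also distort comparisons in the catalogue, since recipes with corn dextrin as sole fat replacer change less.
5. Keep any dip at 0.3–0.5 mm/s in the first curve, as it is characteristic of these recipes.
6. Enter the height and width from the mean first sweep as the catalogue values, and list the later sweeps beneath them.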